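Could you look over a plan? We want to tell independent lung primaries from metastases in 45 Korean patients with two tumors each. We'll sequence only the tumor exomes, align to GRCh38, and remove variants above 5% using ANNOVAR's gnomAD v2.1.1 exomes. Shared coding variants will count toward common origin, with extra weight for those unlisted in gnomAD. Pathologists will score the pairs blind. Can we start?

Your score depends on a match being unlikely by chance, and judges that by whether a reference has seen it. Wherever matches are weighted this way, a common trait that the reference skipped becomes the strongest evidence of all.

Two tumors from one person share their inherited variants regardless of origin. Your release leaves out some extremely common ones on GRCh38, probably for reasons that include liftover and indel calling. These will pass the filter and then collect extra weight, pushing independent primaries toward a verdict of metastasis.

So hold off, and first drop the bonus for being unlisted, since an absent allele need not be rare. Reannotate normalized calls with current ancestry-matched data, storing missing and zero separately. Moving to v4.0 exomes may remove something like a quarter more variants, though the exact gain depends on your pipeline. Apply the 5% limit across gnomAD exomes and genomes, ExAC, 1000 Genomes and Korean panels, removing a variant if any source exceeds it. Recheck survivors that appear in several unrelated patients against a further local resource.

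Even then, both tumors will share the patient's rare inherited variants. For your question, add normal tissue, perhaps from an uninvolved resection margin, and count a shared variant only when that tissue lacks it.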